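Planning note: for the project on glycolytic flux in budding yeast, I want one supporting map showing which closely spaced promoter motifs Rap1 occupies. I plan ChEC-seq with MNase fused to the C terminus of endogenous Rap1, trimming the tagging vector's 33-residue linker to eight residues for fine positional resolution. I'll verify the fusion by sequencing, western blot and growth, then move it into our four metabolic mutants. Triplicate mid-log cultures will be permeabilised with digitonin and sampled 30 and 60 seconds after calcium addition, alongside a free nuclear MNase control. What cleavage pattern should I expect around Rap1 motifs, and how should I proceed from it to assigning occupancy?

A working fusion should protect the bound motif and cut accessible DNA on either side, possibly asymmetrically, with strong sites appearing early. Your short digestions and free MNase control help separate that from general cutting of open promoters, and triplicates address sampling noise.

That expectation assumes the nuclease can reach the DNA, however. Rap1's DNA-binding domain is central, and more than 200 residues, including a folded protein-interaction domain, separate it from the C terminus. Eight linker residues therefore do not put MNase eight residues from the motif. If that region is mobile, trimming buys you little resolution. If it is held away from DNA or crowded by partners, trimming could suppress cleavage at occupied sites. I cannot tell from the domain layout which applies, but either undermines the reason for shortening it.

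Your planned checks would miss this. Sequencing, western blot and growth can all be normal for a fusion that binds properly and barely cuts, while free MNase has no such constraint on its reach. You could build all four mutant strains and then read weak cleavage as absent Rap1. Nor does each cut necessarily belong to the nearest motif, because one bound molecule may cut beside an empty neighbour, while adjacent bound molecules may protect the DNA between them.

The risk of weak or misleading cleavage is substantial enough that I would hold off on the mutants. First compare the eight- and 33-residue fusions in the parental strain, looking for early, calcium-dependent cleavage above free MNase at well-established Rap1 sites, and keep the long linker unless the short one cuts robustly and more sharply. Then use the profile at isolated sites to interpret clusters, assigning individual motifs only where their predicted patterns are distinguishable and reporting the rest as occupied clusters.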